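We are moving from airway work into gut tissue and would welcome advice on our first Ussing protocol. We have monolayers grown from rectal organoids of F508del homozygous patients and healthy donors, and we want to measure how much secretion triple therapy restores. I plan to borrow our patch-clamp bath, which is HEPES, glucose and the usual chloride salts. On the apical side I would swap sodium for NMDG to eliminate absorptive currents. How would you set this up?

Put phosphate in both baths and keep sodium on the apical side. In airway cells, corrected F508del-CFTR gives less current without phosphate while wild-type does not, making rescue look weaker even against healthy controls. Adding phosphate to your NMDG solution would not help, because the enhancement needs apical sodium.

1. Use K₂HPO₄ at 1.24 mM and KH₂PO₄ at 2.4 mM, counting their 4.9 mM potassium against your KCl. Keep the calcium stock separate, titrate the mixture to pH 7.4 at 37°C, and check that nothing precipitates.
2. Drop the NMDG. Use amiloride for sodium channel current and sodium gluconate for any chloride gradient.
3. Give treated, vehicle and healthy monolayers identical baths. Report 100 × treated/healthy CFTRinh-172-sensitive current, together with the vehicle result. The inhibitor captures CFTR activity present before forskolin and separates it from current carried by phosphate transport.
4. Test the dependence yourself, since it is not established in intestinal cells. Compare sister monolayers with and without phosphate, matching potassium, chloride and pH. If it carries over, only the corrected cells, and not the healthy ones, should gain CFTR current.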